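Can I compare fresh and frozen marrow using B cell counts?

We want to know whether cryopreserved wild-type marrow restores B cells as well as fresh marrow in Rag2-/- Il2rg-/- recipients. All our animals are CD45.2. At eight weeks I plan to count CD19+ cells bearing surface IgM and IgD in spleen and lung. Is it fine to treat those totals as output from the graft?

Most people would simply gate the B cells and credit them all to the donor, and here that is correct.

The time to worry about a shared CD45 allele in these recipients is when you count lung innate lymphoid cells. Some animals have a sprinkling of Lineage- CD127+ Gata3-high lung cells with no transplant at all, and these can be mistaken for donor ILC2s. Experience varies among labs, so for that readout you would first stain your own untransplanted hosts, conditioned like the recipients.

Your readout requires surface IgM and IgD. A cell can make those only after rearranging its immunoglobulin genes, which a Rag2-deficient host cannot do. The host can have early CD19+ precursors in its marrow, but they never become receptor-bearing B cells. The receptor itself therefore tells you the origin, and a congenic marker would add nothing on that point.

Block Fc receptors, exclude dead cells and doublets, and calculate absolute numbers per organ as you normally would. Then compare the fresh and frozen totals as donor B cell output.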